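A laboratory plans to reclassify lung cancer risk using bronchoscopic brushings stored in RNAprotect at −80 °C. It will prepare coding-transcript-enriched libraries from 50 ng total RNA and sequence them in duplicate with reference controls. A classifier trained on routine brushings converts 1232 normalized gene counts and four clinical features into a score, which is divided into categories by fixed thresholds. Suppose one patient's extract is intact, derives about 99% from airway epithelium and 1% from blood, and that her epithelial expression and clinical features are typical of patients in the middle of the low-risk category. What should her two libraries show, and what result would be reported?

With intact RNA and typical low-risk expression and clinical features, her two libraries should give closely matching normalized counts and similar scores near the middle of the low-risk category.

Blood could undo this if it supplied enough RNA to dilute the epithelial signal or substantially raise heavily weighted classifier genes. Here it contributes about 0.5 ng of the 50 ng, reducing epithelial transcripts by roughly 1%, which is less than ordinary library-to-library variation. Globin and some leukocyte transcripts may be noticeable because epithelium expresses so little of them. However, the classifier was trained on routine brushings, which commonly contain a little blood, so this background is already reflected in its weights and thresholds. Her score also starts well away from a boundary, and such a small admixture is very unlikely to carry it across.

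The straightforward expectation holds. Both libraries should show a predominantly airway epithelial profile, with scores differing only by minor technical noise, and her result would be reported as low risk.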